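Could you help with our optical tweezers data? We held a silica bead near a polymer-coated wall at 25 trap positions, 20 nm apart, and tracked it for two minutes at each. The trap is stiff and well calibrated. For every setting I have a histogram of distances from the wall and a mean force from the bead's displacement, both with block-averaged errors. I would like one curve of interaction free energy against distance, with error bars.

Use a Gaussian process, and infer two noise levels together with its kernel. Your block errors describe sampling, but the noise must also cover kernel mismatch, numerical error and overlooked correlations. If you fix it too low, the length scale can collapse and give your coating features it does not have.

1. Convert each histogram to −kBT ln p(x) minus the trap potential. Estimate the gradient at each mean position as −κ(mean position − trap center), where κ is the stiffness. Stack the values and gradients into y.
2. With r = x−x′, build K from k = w² exp[−r²/(2ℓ²)] between values, kr/ℓ² between a value at x and a gradient at x′, and k(1/ℓ² − r²/ℓ⁴) between gradients.
3. Form C = K + blockdiag(σf²I, σd²I), with tiny jitter. Leave σf for values and σd for gradients unknown. This choice matters most.
4. Give ln ℓ, ln w, ln σf and ln σd broad normal priors scaled to your spacing, energies and forces. Leave room for noise far above the block errors.
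5. Account for each histogram's unknown offset using P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. H identifies each value's trap setting and is zero for gradients.
6. Run the No-U-Turn sampler on the log priors plus ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ]. Use four dispersed chains, 500 warmup steps and 1,000 draws, requiring R̂ under 1.01 and effective sample sizes over 200.
7. For each draw, calculate the mean GPy and covariance K₀ − GPGᵀ, where G is the kernel covariance between your plotting grid and the data, and K₀ is the grid's own. Average the means, and add their covariance to the average conditional covariance.
8. Look for multiple modes or ℓ far below 20 nm. Confirm that dropping settings and shortening recordings widens the band.

Support for this approach is limited and comes from simulation, so check your curve against weighted histogram analysis where counts are plentiful. The error bars may remain somewhat optimistic, and the zero prior mean can lower barriers where settings are sparse.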